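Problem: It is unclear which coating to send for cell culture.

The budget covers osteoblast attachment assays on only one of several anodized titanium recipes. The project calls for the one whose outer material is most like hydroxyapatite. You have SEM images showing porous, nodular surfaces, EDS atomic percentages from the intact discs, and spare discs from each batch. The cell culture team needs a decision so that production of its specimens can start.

A quick choice from the existing percentages could spend the whole budget on the wrong coating. Rough anodized surfaces can give Ca/P up to roughly 0.5 above their polished sections, so a coating without apatite can land near 1.67 while an apatite coating overshoots.

Cause: A spectrum from above blends everything within reach, about 1–1.5 µm in dense apatite at 12 kV and more in porous material. This mixes the layers of thin coatings. In thick ones, calcium-rich deposits and absorption of phosphorus X-rays by rough features are possible but untested explanations. No single correction fits all recipes.

Remedy: Base the decision on cross-sections.

1. Keep every candidate, and record thin-film diffraction and face-on spectra before cutting.
2. Cut at right angles to the coating, set in conductive resin, grind, and polish with diamond followed by colloidal silica.
3. Measure the layers in the SEM and verify that the outer edge remains.
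4. Acquire three or more separate line scans from metal through coating, preferably on replicate discs, at 12 kV and 5,000–10,000×. Take about three points per micrometer, or ten on thin coatings. Overlapping points are not replicates.
5. Find the calcium and phosphorus plateau where titanium declines. Its drop into resin marks the surface.
6. Average the outermost 2 µm without voids or resin, using less if the inner layer intrudes. For coatings near 1 µm, use 0.5 µm and expect some mixing.
7. Divide mean Ca by mean P, in atomic percent, for each scan. Compare recipe means and spreads with 1.67.

Before ordering specimens: Confirm apatite in the favorite by diffraction, because mixtures can match the ratio by chance and this procedure has had little validation. Check by infrared for carbonate, which can raise the ratio. Pass along the face-on readings as well, since wet polishing may dissolve calcium salts.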